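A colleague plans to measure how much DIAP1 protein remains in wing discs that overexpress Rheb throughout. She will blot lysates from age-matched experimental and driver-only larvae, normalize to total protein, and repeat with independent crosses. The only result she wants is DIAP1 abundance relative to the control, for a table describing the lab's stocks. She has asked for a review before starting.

A hasty write-up might turn a weak DIAP1 band into a claim that Yorkie is inhibited. That inference fails under abnormally high TOR, which strongly lowers DIAP1 in wing discs without detectably changing Yorkie transcriptional reporters. Anyone asking about Yorkie in these discs would need several reporters, each validated by Yorkie knockdown.

Her table, however, asks only for the amount of DIAP1. A blot measures that directly, and the loss of protein is real whether or not Yorkie has any part in it. Reporter crosses and chromatin immunoprecipitation would not improve the number she needs.

She should prepare both genotypes in parallel, load equal amounts of protein, and use a dilution series to confirm that the bands lie within the linear range. For each independent cross, she should divide the background-corrected DIAP1 signal by total lane protein, then express it relative to the control on the same membrane.

The plan is approved as written. She should run the blots and enter the mean and spread as relative DIAP1 protein abundance.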